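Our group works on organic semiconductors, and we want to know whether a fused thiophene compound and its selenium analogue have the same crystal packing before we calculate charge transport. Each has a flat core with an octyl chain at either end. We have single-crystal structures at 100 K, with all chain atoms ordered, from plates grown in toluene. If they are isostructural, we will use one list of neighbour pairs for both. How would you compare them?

Chain disorder is what people usually fear with these materials, but yours are fully resolved. I would pay more attention to the shape, which favours slabs, with many close neighbours sideways and distant ones end to end. In anything built so unevenly, a comparison based on nearby or best-fitting units can be satisfied without ever examining the other relationships. Your compounds could share a slab yet differ in the offset or orientation of the next. You would call them identical, and your common list would contain the wrong pairs for one crystal.

Two routes to that error are known for elongated organic molecules. XPac can label a construct 3-D although it contains only alternate molecules, and Mercury can overlay its default 15 perfectly inside a double layer whose stacking differs. For your semiconductors these are suspicions, which the following checks should resolve.

Run XPac on corresponding core atoms at default tolerances, and view the construct to see whether any molecules or whole slabs are absent. In Mercury, allow molecular differences and request 30 molecules at 20% and 20°. The usual guide is 20 to 30, but your chains may demand more, so view the cluster edge-on and enlarge it until it passes beyond a double layer. Check that the chains follow each other too. Call the pair isostructural, and share the neighbour list, only when the construct accounts for every molecule and that whole cluster overlays.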